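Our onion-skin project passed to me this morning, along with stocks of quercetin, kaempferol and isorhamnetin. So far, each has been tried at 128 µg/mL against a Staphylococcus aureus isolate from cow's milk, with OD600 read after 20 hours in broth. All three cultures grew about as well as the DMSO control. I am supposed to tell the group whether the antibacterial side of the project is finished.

An overnight reading arises from whatever grew at that one dose. Some flavonols have a narrow effective range, with growth back at two- to fourfold the MIC, so 128 could fail where 32 works. Others need more, or kill without rebound. I therefore can't write "MIC > 128."

I'll set up doubling concentrations from 8 to 512 µg/mL for each, with equal DMSO and compound blanks, and read all wells before calling anything inactive. Other labs' findings are inconsistent, so I'll repeat any apparent window to check that it holds for our isolate.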